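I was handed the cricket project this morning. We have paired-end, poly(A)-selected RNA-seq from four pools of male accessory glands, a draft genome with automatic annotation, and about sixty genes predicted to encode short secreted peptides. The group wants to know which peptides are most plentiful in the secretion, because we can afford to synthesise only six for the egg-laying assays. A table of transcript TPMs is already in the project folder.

I could just sort that table, but where do the reads fall? These coding sequences (CDSs) are tiny. If a gene has most of its coverage in a long 3′ untranslated region (UTR), we could end up ordering a peptide the cricket barely makes. Dividing by transcript length won't repair uneven coverage.

So I'll rank on the CDS. First I need splice-aware genome alignments, and I must check the annotated starts and stops against them. I'll split multimappers fractionally and pool paralogues I can't distinguish.

Depth will be aligned bases inside the CDS divided by its length, with overlapping mates counted once. Within each pool, I'll divide by the summed depths of all coding genes and multiply by a million, then average the four pools.

Before ordering, I want coverage plots for the leaders and the big movers, showing reads across the mature peptide. Where UTR reads explain a disagreement, I'll trust the CDS rank.

This correction is reasoned but unbenchmarked, and it misses translation, processing and stability. I'll ask about mass spectrometry of the secretion.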